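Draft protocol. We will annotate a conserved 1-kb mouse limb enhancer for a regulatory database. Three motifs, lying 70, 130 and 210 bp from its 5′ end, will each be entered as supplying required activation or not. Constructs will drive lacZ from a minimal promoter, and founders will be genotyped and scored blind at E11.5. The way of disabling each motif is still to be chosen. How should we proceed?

Comments. Each entry will turn the effect of an edit into a statement about what one part normally contributes. When parts interact, the answer can depend on the edit. Injuring one in place may incapacitate the others, while cutting out a block can remove an accelerator along with its brake.

Here, substitutions alone could yield a false "required", and deletions alone could conceal a real activator. Several substitutions can silence a limb enhancer that tolerates losing the same site. Nobody knows how common this is, and the evidence for inversion as a diagnostic comes from a single site, so interpret the following constructs together.

1. Make two different substitutions across each whole motif, preserving spacing.
2. Truncate from the 5′ end past each motif, preferably at two endpoints. Remember that deeper cuts also remove the outer motifs.
3. Score expressing fraction, pattern and strength beside the wild type. Where both kinds of edit reduce expression, enter "activating input supported in reporter".
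4. Where only substitutions silence, invert 50–80 bp around the motif, with and without the mutation, and repeat with different breakpoints. Rescue supports local disruption, provided that the unmutated inversion works.
5. Before entering "no activating input", especially where rescue fails, mutate neighbouring sites alone and with the original substitution. Record increased or restored expression as evidence for a nearby repressor.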